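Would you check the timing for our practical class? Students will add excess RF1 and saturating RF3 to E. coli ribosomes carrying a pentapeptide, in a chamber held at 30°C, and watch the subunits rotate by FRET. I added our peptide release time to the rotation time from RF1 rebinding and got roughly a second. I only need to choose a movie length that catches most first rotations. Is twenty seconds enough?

Summing release and rebinding times is the common shortcut, and its weakness is that it omits the activation that ribosomes undergo on first terminating. At 20°C that takes about 30 s, however much RF3 is present, and would outlast your movies.

Your chamber is at 30°C, where activation takes under a second, so your estimate is good enough for this decision. Keep the twenty-second movies. Let the slide and solutions reach chamber temperature, start recording just before adding the factors, and have students measure from RF1 arrival to the FRET change.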